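How much can a support hold that it was never meant to hold? When RNA is driven by electric pulses into vesicles anchored on beads, some sticks to the beads and survives washing and nuclease. It gets counted as cargo, so even unpulsed vesicles appear loaded.

A fluorescent sensor mounted in positively charged protein fibres should light up when a peptide fills its empty pocket. Prepared in low salt, it stays dark, probably because the pocket's negative rim clings to the fibre. In both cases, the mounting seems to join in the experiment.

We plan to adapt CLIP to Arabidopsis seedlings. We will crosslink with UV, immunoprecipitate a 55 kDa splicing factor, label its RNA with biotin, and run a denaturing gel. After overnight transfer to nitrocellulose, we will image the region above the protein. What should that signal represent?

The plan trusts a solid to ignore one of the things that reach it. Yet a large surface offers so many weak contacts that it can keep molecules it supposedly lets go. Here the membrane corresponds to the beads and fibres, and non-crosslinked RNA to the stray cargo. Because we measure the solid, any error should inflate the crosslinked signal, as on the beads.

In standard CLIP, nitrocellulose can retain non-crosslinked RNA by an unknown mechanism. Depending on the product, this gives about 8% of the signal, occasionally 20% or more, though it generally changes eCLIP enrichment little. Suspect some in seedlings, and measure it.

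1. Immunoprecipitate from equal amounts of irradiated and unirradiated seedlings.
2. Run both together and transfer to the product intended for libraries.
3. Measure the region to be excised at one unsaturated exposure, subtracting local background.
4. Divide the irradiated signal by the unirradiated. Below roughly five, try another product. A fall in unirradiated signal would implicate the membrane.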